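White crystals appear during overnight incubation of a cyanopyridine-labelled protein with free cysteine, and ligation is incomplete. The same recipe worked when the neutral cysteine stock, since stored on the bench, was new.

The crystals are almost certainly cystine. At neutral pH, cysteine oxidises in air to this poorly soluble disulfide, which lacks the free thiol needed to react with the nitrile. An aged stock therefore explains both the crystals and the incomplete ligation.

You can probably rescue the sample:

- Spin out the crystals and check that the protein is still in the supernatant, then desalt it into degassed buffer at pH 7.5. If your label is 2,6-dicyanopyridine, include 300 mM NaCl, which speeds its reaction with cysteine.
- Dissolve solid cysteine just before use and check the pH, especially with the hydrochloride, which is strongly acidic.
- Repeat the incubation at the cysteine concentration that worked before, in a closed tube with little headspace. Include 2 to 5 mM neutralised TCEP unless the protein has essential disulfides or unmodified selenocysteine.
- Check the intact mass after a few hours and again the next morning. Each nitrile that reacts adds 104 Da.

If you want confirmation, washed cystine crystals should dissolve in 1 M HCl, and an Ellman's assay will show depleted thiol in the old stock. If fresh cysteine still leaves the reaction incomplete, check the pH of the mixture itself, then raise the cysteine concentration towards 0.5 M.

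Discard the bench stock, since a few millimolar TCEP cannot restore a concentrated, oxidised solution. Keeping preweighed dry portions makes it easy to prepare it fresh each time.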